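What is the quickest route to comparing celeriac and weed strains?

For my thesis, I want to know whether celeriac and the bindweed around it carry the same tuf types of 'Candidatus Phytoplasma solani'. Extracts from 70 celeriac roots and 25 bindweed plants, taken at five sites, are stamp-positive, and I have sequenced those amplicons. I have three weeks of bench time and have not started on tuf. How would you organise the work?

Most people would run the standard nested PCR, cut with HpaII and keep repeating whatever failed. That could use up your three weeks and leave large gaps. In infected beet roots, this PCR can fail nearly half the time. Similar losses in celeriac could make a shared type appear confined to bindweed.

Have a second primer system ready from the first day, and buy TaiI alongside HpaII.

Start with Tuf1f/Tuf1r and nest with fTufAy/rTufAy. Try 20 ng template and 0.4 µM per primer in 25 µL, passing on 1 µL of the first reaction diluted 1:30. A 1% agarose gel should show roughly 940 bp.

The essential move comes next. For anything blank or barely visible, put the original DNA through fusAF1/tufBR1 and then a semi-nested fusAF2/tufBR1 reaction before considering fresh extractions. An annealing gradient on a reliable positive will give you working temperatures. In beet, this rescues the great majority of failures. Their cause is unknown and your hosts may differ, so tally recovery separately for each plant. Test a subset first if you are tempted to use only these primers.

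Split each product between HpaII at 37°C and TaiI at 65°C. Without TaiI, tuf-d in the crop and tuf-b in the weed would look like a match. Use 8% polyacrylamide, with tuf-a, tuf-b and tuf-d references for each primer system, because the amplicons differ in size.

Save time for sequencing. You need it to tell tuf-b1 from tuf-b2, especially where a tuf-b plant has a stamp sequence from the nettle-associated tuf-a cluster. Send one of every multilocus genotype and random plants from each site too, cropping long reads to the fTufAy/rTufAy stretch before aligning. Revisit tuf-d calls whose stamp partner is not STOL.

In the thesis, give the number typed with each system, and present plants that failed both as partial genotypes, since their stamp sequences still inform the comparison.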